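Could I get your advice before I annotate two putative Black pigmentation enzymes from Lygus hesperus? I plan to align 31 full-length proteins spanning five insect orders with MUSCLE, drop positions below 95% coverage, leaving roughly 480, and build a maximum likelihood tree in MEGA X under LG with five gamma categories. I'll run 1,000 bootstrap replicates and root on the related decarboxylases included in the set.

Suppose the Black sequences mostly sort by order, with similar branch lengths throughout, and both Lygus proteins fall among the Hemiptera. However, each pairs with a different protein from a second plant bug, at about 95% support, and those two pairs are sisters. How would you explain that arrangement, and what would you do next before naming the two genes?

What stands out is that each Lygus protein is closer to a protein from the other plant bug than to its fellow Lygus copy. A recent duplication within Lygus, or two alleles, would put the Lygus sequences together. Two sister pairs, each containing both species, are what you get when a gene duplicates in a common ancestor and both descendants keep both copies.

Could the tree-building method have produced that pattern? It would take something like long branches attracting each other, or too little signal to resolve the nodes. But your branch lengths are similar, you have about 480 well-covered positions, both pairs have about 95% support, and the wider tree largely recovers the insect orders. Another method is very unlikely to change those pairings.

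So I would read these as two black paralogues from a duplication that predates the split between the two plant bugs, with each Lygus gene orthologous to its partner in the other species. How widely the duplication is shared among related bugs depends on taxa you may not have sampled.

Next, I would do the ordinary annotation work: map each sequence to its locus if you have an assembly, and record the decarboxylase domain and its conserved pyridoxal phosphate-binding lysine. Then name them black-1 and black-2, matching any existing numbering in the other bug, and describe both as putative aspartate 1-decarboxylases.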